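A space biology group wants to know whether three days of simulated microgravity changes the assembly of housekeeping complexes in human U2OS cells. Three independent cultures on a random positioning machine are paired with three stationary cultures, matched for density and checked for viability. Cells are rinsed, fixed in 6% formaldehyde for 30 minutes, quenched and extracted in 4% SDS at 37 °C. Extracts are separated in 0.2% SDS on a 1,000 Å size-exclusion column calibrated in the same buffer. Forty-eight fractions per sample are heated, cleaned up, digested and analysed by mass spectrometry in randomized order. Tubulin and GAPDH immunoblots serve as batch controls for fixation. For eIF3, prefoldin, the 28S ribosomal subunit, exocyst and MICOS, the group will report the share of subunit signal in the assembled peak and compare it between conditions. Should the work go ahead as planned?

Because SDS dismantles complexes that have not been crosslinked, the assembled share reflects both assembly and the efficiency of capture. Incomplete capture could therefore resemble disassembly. Although the fixation is strong, it is worth going through the panel and asking whether any target lies beyond what the controls can vouch for. The 28S subunit belongs to the mitochondrial ribosome and sits in the matrix, while MICOS occupies the inner membrane. Good crosslinking of cytosolic tubulin and GAPDH guarantees nothing in either place.

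That argument only identifies what to check. What has been observed experimentally is that 28S usually falls to monomers, whereas MICOS, eIF3, prefoldin and exocyst retain assembled peaks. The evidence is narrow, and inadequate crosslinking remains a proposed explanation. If 28S is already monomeric in stationary samples, a real change could go unseen, or the artifact could be mistaken for disassembly.

The work should go ahead for those four complexes, with 28S assembly measured separately by native separation. Splitting one control culture between native and fixed extraction would confirm the need, if the subunit appears intact only in the native sample.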